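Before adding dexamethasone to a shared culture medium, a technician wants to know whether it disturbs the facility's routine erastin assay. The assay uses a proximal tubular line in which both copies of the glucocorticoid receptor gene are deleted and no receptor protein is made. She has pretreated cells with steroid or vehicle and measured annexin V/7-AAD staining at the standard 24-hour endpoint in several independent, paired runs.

An endpoint viable fraction reflects all the death that occurred before harvest. Without regrowth or cell loss, it equals exp(−H), where H is the per-cell death rate accumulated over the exposure. Dividing steroid viability by vehicle viability gives

R = exp(H_vehicle − H_steroid).

R can pass through 1 only if the difference in death rates changes sign. This can happen in receptor-bearing tubular cells, where dexamethasone lowers glutathione but also induces ferritin and restricts labile iron, apparently turning early harm into later protection. Such cells call for repeated sampling and iron measurements.

That protection requires the glucocorticoid receptor, which this line lacks. The known reason to expect crossing curves is therefore absent, and the standard endpoint answers the technician's question.

She should calculate R from the double-negative fractions in each paired run, average the natural logarithms, and construct a t-based confidence interval. Exponentiating gives the viability ratio and its limits. If the whole interval lies within the facility's accepted assay tolerance, she can conclude that the supplement does not materially disturb this assay.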